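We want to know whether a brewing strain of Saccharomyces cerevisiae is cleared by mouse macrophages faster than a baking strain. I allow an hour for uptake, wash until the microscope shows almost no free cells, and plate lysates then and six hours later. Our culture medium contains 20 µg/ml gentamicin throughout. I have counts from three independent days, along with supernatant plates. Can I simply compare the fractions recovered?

The standard analysis divides late counts by starting counts, and it can mislead when an aminoglycoside stays in the wells. Macrophages gradually swallow the drug, which can then kill susceptible bacteria inside them and make the more sensitive strain look easier to clear.

Your organisms, however, are yeasts. Gentamicin at this routine culture concentration has no meaningful activity against Saccharomyces, and it is there only to prevent bacterial contamination. Keep your medium and use the counts you have.

For each strain on each day, correct for dilution and plated volume, average the replicate wells, and divide the six-hour count by the starting count. Take logarithms of these ratios and compare the strains, paired by day. Report the fold difference with its confidence interval, showing all three days.

Make the ordinary checks as well. The supernatant plates should show few free yeast compared with the lysates, the monolayers should be equally intact, and the lysates should be well dispersed, since a clump gives one colony. A consistently lower ratio then indicates poorer net survival.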